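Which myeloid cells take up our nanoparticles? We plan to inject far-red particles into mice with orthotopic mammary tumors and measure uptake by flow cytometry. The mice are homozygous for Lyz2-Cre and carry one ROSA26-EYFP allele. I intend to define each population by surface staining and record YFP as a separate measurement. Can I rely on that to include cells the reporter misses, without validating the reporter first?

Yes. Surface gates include cells whether or not they express YFP, so your uptake comparison needs no reporter validation.

Starting from a YFP gate would be risky. In one mammary model with your Cre and reporter dosage, in mice also carrying stabilized β-catenin, only about a fifth of tumor neutrophils are labeled, a lower share than in lung. Roughly half of tumor monocytes and macrophages are labeled, against nearly all alveolar macrophages. Such uneven coverage would distort each population's apparent contribution to uptake.

1. Gate live, single CD45+ cells, leaving YFP out of the hierarchy.
2. Define neutrophils as CD11b+Ly6G+, a gate that can include granulocytic myeloid-derived suppressor cells. Identify monocytes, macrophages and dendritic cells with your usual markers.
3. Set each population's particle threshold with a tumor from a mouse given no particles.
4. Report the particle-positive fraction of each population and its share of all particle-positive cells.

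If you later want YFP to stand for myeloid cells, perhaps in tissue sections, that use does need a check, because labeling varies between laboratories. Run flow on endpoint tumors from about three reporter mice per genotype. Process lung identically so that alveolar macrophages provide a positive control, and use a Cre-negative tumor-bearing mouse to place the YFP threshold for every population in both tissues. Keep using antibodies for any population that labels poorly.

For the present experiment, go ahead with your surface panel and count uptake in YFP-positive and YFP-negative cells alike.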